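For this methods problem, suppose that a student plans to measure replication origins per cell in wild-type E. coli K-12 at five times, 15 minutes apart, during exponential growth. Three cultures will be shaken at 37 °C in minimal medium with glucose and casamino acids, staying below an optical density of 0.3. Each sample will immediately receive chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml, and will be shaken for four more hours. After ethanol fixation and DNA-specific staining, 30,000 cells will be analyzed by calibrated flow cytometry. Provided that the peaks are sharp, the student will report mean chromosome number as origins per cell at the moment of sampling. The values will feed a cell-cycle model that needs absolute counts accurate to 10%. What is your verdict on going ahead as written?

Final chromosome number equals origin number at sampling only if initiation and division stop promptly while existing forks finish.

Forks could stall without protein synthesis, but four hours is ample for elongation, and substantial stalling would smear the peaks. DNA-specific staining and calibration address RNA background and peak assignment, while the low density makes nutrient exhaustion unlikely. Some deeply constricted cells might divide despite cephalexin, although I expect that loss to be small with protein synthesis also blocked.

Initiation is harder to dismiss. Chloramphenicol stops new DnaA synthesis, but leaves existing DnaA and the transcription that helps open oriC. It also lowers ppGpp, which can favor initiation. Cells near the threshold could therefore fire after sampling. If their origins fire together and the forks finish, they would move cleanly from four chromosomes to eight. Sharp peaks would not reveal this, and every replicate would share the bias.

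Could that matter? Assuming a 30-minute doubling time, five minutes' worth of extra initiations inflates the count by a factor of 2^(5/30), or about 1.12. That alone exceeds the tolerance, and I cannot count on residual division to cancel it. More chloramphenicol would hardly help, since translation is already essentially blocked. Rifampicin blocks the transcriptional step too, and still lets forks finish in wild-type K-12.

I would not go ahead as written. I would replace chloramphenicol with rifampicin at about 300 µg/ml, high enough to limit its entry delay, and keep the rest. I expect equally sharp peaks with a somewhat lower mean, although labs comparing the two drugs have had mixed results. I am fairly confident of that direction, but unsure whether the chloramphenicol error would actually exceed 10%. Because rifampicin is not instantaneous either, my one precaution is to check one culture without drugs, measuring oriC copies by digital PCR per counted cell in an immediately fixed sample, corrected for DNA recovery.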